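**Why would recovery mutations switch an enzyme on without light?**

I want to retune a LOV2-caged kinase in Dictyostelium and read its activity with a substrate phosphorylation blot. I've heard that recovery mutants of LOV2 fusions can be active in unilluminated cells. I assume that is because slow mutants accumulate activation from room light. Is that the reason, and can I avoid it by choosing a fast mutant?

Choosing a fast mutant will not guarantee a quiet baseline. In the yeast LOV2–Cre switch LiCre, fast V416T and slow V416L both give pronounced dark activity. The picture is mixed across labs, so check what your kinase does.

The reason is less certain than the effect. Residues that govern recovery might also stabilize the dark fold restraining Jα, so changing them could loosen the cage. Your room-light idea could explain part of the activity, particularly in slow mutants, but I wouldn't count on foil as a cure.

Express several mutants and the parent for the same time at the same temperature. Blot pulsed and carefully shielded samples, harvesting the latter under red light, and report their phosphorylation separately. Set aside anything with a high baseline or no response.

Compare what remains with the parent at 10- and 60-second periods and 10–50% illumination. A faster kinase should lag with little light and catch up with more, whereas a weaker one should stay behind. Take a quiet variant with suitable timing, or keep your original kinase and alter the pulses.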